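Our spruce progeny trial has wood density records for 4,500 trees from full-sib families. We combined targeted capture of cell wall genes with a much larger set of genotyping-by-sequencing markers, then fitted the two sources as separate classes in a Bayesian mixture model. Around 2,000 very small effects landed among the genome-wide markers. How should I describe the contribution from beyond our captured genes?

First find out what your model reports when there is none. Relatives share long haplotypes, so genome-wide markers can absorb signal from captured genes. Depending on the dataset, that yields hundreds or thousands of spurious effects.

Simulate density on these trees' genotypes, preserving heritability and classes. Make only captured variants causal, then place successively larger shares elsewhere. Refit replicates and describe every scenario compatible with your counts. If capture-only traits qualify, the outside contribution is unresolved. If only traits with outside causes qualify, you have support for one.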